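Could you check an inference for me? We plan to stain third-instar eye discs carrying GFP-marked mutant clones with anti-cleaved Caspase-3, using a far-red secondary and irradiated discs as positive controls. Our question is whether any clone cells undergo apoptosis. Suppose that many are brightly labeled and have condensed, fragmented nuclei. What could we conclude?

**Reply:** Bleed-through from GFP would be the usual concern, but your far-red channel is well separated from it.

You are relying on a marker validated against heavy damage, and such validation can conceal poor sensitivity to subtler events. Caspase-3 can indeed leave normal discs nearly blank despite a bright control. Anyone claiming low baseline death should check Dcp-1 staining in their own discs, though labs disagree on whether it reveals more.

That weakness misleads when a conclusion depends on absent signal or a complete count. Yours depends on cells that you can see, and finding additional dying cells couldn't turn your yes into a no.

Go ahead with Caspase-3. Given that labeling and nuclear morphology, you could conclude that apoptosis occurs in the clones.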